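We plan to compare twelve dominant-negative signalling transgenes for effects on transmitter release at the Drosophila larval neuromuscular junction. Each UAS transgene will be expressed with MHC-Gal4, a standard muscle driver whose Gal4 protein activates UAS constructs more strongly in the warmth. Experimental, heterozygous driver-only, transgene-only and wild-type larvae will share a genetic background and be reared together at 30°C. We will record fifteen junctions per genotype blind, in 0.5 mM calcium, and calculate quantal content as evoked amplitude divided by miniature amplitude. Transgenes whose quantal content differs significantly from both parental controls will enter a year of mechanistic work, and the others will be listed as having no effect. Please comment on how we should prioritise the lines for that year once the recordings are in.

Consider what each larva carries to the recording rig. Wild-type and transgene-only animals have grown up warm. Driver-only animals have also spent their lives with abundant, highly active Gal4 in their muscles, and the experimental animals have all that plus a dominant negative. Background and rearing are matched, so neither is a likely source of false differences. Nonlinear summation could compress large responses, but low calcium limits it.

Gal4 itself is harder to dismiss. I know that it can disturb fly cells at high doses, although I cannot say whether it will here. I also know that this junction responds to reduced muscle sensitivity by releasing more transmitter, through signalling that begins in the muscle. If Gal4 at 30°C shrinks the miniatures, your driver-only larvae may already be compensating, with normal evoked responses and raised quantal content.

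Now add a transgene that blocks that compensation. Miniatures stay small, the evoked response falls, and quantal content returns to the wild-type value. The line differs from the driver control but matches the transgene-only control, so your rule lists it as having no effect, although it may be the most interesting of the twelve. Conversely, a transgene that merely shrinks miniatures further provokes extra release, differs from both parents and wins the year. Requiring two significant differences protects you from crediting a driver effect to a transgene, but it misses a transgene that cancels one.

Your planned recordings can reveal this. Compare driver-only with wild-type larvae first, then plot quantal content against miniature amplitude for every genotype. If the driver is neutral, your rule is reasonable, though negatives mean only no detected effect on baseline release. If it is compensating, judge the lines against the driver.

I am fairly confident that the best priority is lines whose release is wrong for their miniature size, including those with small miniatures and apparently normal quantal content. Before committing the year, retest those at a lower temperature with an independent challenge, such as partial glutamate receptor block by philanthotoxin.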